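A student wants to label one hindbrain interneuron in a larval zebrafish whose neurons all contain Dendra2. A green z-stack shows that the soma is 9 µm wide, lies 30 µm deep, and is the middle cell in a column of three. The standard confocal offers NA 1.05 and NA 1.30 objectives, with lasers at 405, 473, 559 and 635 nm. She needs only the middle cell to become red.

**Why won't dim 405 nm light do?** It converts throughout the illumination cone, marking the other two cells too.

**What should she do instead?** She should use primed conversion, scanning a 4–5 µm circle within the soma simultaneously with 473 nm (2–4 µW) and 635 nm (1–2 mW), at about 2 µs per pixel, for up to a minute.

**What hardware does that require?** The NA 1.30 objective suffices, without beam-separating optics. Conversion should span roughly 4–8 µm axially, a gel-based estimate she must check in side views.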